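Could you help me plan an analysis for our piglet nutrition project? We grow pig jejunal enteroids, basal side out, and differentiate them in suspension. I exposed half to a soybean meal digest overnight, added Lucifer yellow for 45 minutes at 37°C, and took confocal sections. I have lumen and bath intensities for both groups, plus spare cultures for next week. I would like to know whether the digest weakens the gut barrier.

First find out what brightness means in your cultures. Differentiated human enteroids with this orientation can pump Lucifer yellow inward, probably through BCRP, and sound junctions trap it. If yours do likewise, counting bright lumens as leaky could make a harmful digest look protective. The human evidence is limited and differs among labs, so test this in your pig line.

1. Give untreated spares 100 µM dye at 37°C in calcium-containing medium until the signal plateaus, trying 30 minutes first.
2. Track about 40 for another 90 minutes, calculating R as lumen intensity over neighboring bath intensity.
3. Add enough EDTA to exceed the divalent cations, and image 30 minutes later.

If lumens load, hold steady and then drop toward R = 1, compare your groups by retention, R(t)/R(0), with time zero at the end of loading. Set the pass mark between untreated and EDTA values. Include a sample with the BCRP inhibitor Ko143, since the digest might affect transport.

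If healthy lumens instead stay dark and fill after EDTA, conventional exclusion scoring is appropriate.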